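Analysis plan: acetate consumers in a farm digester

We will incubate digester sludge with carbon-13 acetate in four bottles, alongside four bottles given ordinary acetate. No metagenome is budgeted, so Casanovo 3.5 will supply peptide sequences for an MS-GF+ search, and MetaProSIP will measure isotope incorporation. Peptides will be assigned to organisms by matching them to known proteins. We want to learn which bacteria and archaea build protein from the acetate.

Database. We will sequence the unlabeled bottles, since de novo sequencing fails at 25–99% carbon-13. Our starting database will contain only predictions scoring above 0.99, and searches will use a 1% spectrum-level false discovery rate.

Rationale. Keeping most predictions and trusting error control can credit the label to the wrong sequence. In a mock community with labeled E. coli, permissive databases contain same-mass variants, probably sequencing errors, that outscore reference peptides and take their spectra. Removing them before the search returns those spectra. There, 0.99 gives about a tenth more labeled reference-matching peptides than 0.95, despite some losses.

Cutoff check. The best cutoff for a community as diverse as sludge is unsettled. We will therefore search three labeled replicates separately against the 0.99 and 0.95 databases, counting labeled peptides that match known proteins in at least two samples. Both searches will be run in full, because trimming the looser results would miss reassigned spectra.

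Decision. We will process all bottles at 0.99 unless it loses more of these peptides than it gains, in which case we will use 0.95.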